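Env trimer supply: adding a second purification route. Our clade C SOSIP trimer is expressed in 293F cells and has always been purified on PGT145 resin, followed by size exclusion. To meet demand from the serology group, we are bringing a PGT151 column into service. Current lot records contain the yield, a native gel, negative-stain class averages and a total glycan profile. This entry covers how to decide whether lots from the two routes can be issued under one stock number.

Keep separate stock numbers until material from a single harvest has shown equivalent binding across the whole trimer. Antibody resins favor particular glycoforms, so epitopes remote from either resin's target can differ between lots that pass all our current checks.

1. **Review the evidence for selection.** Poor recovery, low stoichiometry, or shallow or plateauing curves in existing neutralization data are warnings. Complete neutralization does not clear an antibody, which may still miss much of the soluble trimer.
2. **Run one supernatant in three portions.** Use PGT145, PGT151 and 2G12, then the same sizing protocol. A shared harvest removes culture variation. The less selective 2G12 supplies a reference, which is needed because our historical stock may be the skewed one.
3. **Survey all major epitope clusters by surface plasmon resonance.** Include the apex, V3 glycans, outer-domain glycans, CD4 site, interface, fusion peptide and gp41. This is the decisive check. PGT151 lots may bind more VRC01 and PGT121 than PGT145 lots, although support comes from a single genotype and ours could differ in direction or size.
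4. **Match the amount of trimer captured.** Scaling to a supposedly constant antibody can erase real differences and create false ones.
5. **Record binding level and dissociation separately.** Slow dissociation says nothing about how many sites are available. From Fab titrations, report stoichiometry as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
6. **Request glycan mass spectrometry for individual sites.** A lot can be richer in a glycan overall yet poorer in it at the relevant epitope. Agreement with binding supports a glycan explanation without proving it.
7. **Assign the route by intended use.** Merge stocks only if they agree within replicate variation. Otherwise, issue the one that retains the required epitopes. For broad serology, consider 2G12 material or a defined blend, which should cover more glycoforms.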